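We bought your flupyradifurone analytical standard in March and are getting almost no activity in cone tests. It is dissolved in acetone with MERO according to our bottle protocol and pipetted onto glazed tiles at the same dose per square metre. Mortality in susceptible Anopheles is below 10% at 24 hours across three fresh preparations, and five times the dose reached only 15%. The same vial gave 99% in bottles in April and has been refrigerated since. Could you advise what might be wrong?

The likeliest problem is that the bottle dose doesn't transfer to tiles. Matching by area works roughly for insecticides in plain acetone, but those needing MERO can be far weaker on tiles. Flupyradifurone may need a hundred times the dose or more, so little gain at five times is unsurprising. The reason is unclear, and switching to glass tiles is unlikely to help. Cones also offer untreated resting surfaces, and exposure is often shorter than the hour used in bottles. Degradation is less likely for a refrigerated solid, although April's result doesn't establish its present condition.

I would check in this order:

1. Coat bottles and tiles from one fresh solution and test the same mosquito batch for 60 minutes, with acetone/MERO controls for both. If the bottles kill and the tiles don't, the standard is working.
2. If the bottles also fail, repeat with fresh acetone and MERO. Should that fail too, send us the lot number and results, and have the content checked by HPLC. Always let the vial reach room temperature before opening to avoid condensation.
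3. Settle the MERO level before the dose, since it may matter more on tiles. Start near 2000 ppm, with matching controls because MERO itself can kill at high levels. Keep drying time and volume fixed, as less solvent means less MERO per square metre.
4. Find your own range, since there is no validated tile dose. Run roughly fivefold steps from the bottle dose to 500 mg/m², and higher if needed to approach full kill. On a 15 × 15 cm tile, 1.125 ml at 10 mg/ml gives 500 mg/m². Confirm on separately coated tiles.
5. Inspect the tiles under angled light for rings, crystals or runoff. Apply small portions to a marked area on a level tile.
6. Watch where the mosquitoes rest, and score again at 48 and 72 hours. If they sit mostly on the cone, a shallower chamber will increase contact.

If tiles remain poor, try a MERO series at a fixed, high insecticide dose, again with matching controls. For susceptibility testing, stay with bottles. For residual performance on surfaces, use a formulated product, since an analytical standard won't reproduce its behaviour.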